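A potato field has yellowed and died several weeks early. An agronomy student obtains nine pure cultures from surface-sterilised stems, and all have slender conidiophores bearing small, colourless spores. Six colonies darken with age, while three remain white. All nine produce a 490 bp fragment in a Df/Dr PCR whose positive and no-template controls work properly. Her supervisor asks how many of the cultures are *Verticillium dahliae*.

Sequence the ITS region of all nine cultures before giving a number. The questions below explain why and how.

**Question 1. Why can she not answer "nine" already?**

Everything she has seen also fits *Gibellulopsis nigrescens*. It occurs on potato, resembles *V. dahliae* and can generate the same fragment. *V. isaacii* and the A1/D1 lineage of *V. longisporum* are further possible sources of the band. Her controls show only that the reaction ran and the reagents were clean. How often these primers mislead is not well known and may vary with conditions, which she can explore by including verified *G. nigrescens* DNA. Until she has sequences, each label should read "presumptive *V. dahliae*; *G. nigrescens* not excluded".

**Question 2. How does she reach a defensible count?**

She amplifies and sequences with the universal primers ITS1/ITS4, repeating bad reads and repurifying any mixed culture. Next she aligns the reads with trusted references covering *G. nigrescens* and all ten *Verticillium* species, trims them to the same span, and computes a bootstrapped tree rooted on *Gibellulopsis*. She avoids naming by first search hit, since real *V. dahliae* frequently retrieves records called *V. longisporum*.

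Because *V. longisporum* A1/D3 has *V. dahliae*-type ITS, she also runs A1f/A1r. A culture counts if it groups with *V. dahliae*, allowing for minor variation, and gives no 310 bp product while the positive control does. Actin or elongation factor 1-alpha sequences can resolve uncertain positions.

**Question 3. Suppose a dark, strongly PCR-positive culture has a clean sequence that groups with *G. nigrescens*. Which result wins?**

The sequence wins, and she records *G. nigrescens*. She should examine the dark material microscopically, expecting only chlamydospores, whereas *V. dahliae* forms microsclerotia. She cannot dismiss the white cultures on appearance either, because resting structures may fail to develop on agar.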